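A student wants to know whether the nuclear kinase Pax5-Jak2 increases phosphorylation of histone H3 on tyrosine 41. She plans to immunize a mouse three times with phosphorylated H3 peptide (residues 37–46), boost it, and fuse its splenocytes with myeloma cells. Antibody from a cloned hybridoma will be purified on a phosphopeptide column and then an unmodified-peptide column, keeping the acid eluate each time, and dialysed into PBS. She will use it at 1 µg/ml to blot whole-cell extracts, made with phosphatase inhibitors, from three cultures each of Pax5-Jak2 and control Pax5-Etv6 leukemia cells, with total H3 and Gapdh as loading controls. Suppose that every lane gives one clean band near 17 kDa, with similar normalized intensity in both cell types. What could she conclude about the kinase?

The meaning of the band depends on what the purification selects. Immunization with a phosphopeptide yields some antibodies that require the phosphate and others that recognize the surrounding sequence regardless of it. The first column retains both kinds. On the unmodified-peptide column, a phosphospecific antibody passes into the flow-through, while the acid eluate contains antibody that bound without any phosphate. Keeping that second eluate therefore selects for the wrong property.

Because the hybridoma is cloned, there is essentially one specificity to recover. A phosphospecific clone would leave almost nothing in the final eluate. Obtaining enough antibody to give clean bands at 1 µg/ml strongly suggests that this clone binds unmodified H3. Even some preference for the phosphorylated form would be unlikely to help, since only a small fraction of H3 is expected to carry phosphate on tyrosine 41. A several-fold rise in that fraction could disappear beneath the signal from the rest. The band's size and the loading controls cannot expose this problem, because a total H3 antibody would give exactly the same result.

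She can conclude nothing about whether Pax5-Jak2 increases this phosphorylation, as the equal bands most likely report equal total H3. She should screen for clones that bind the phosphopeptide but not the unmodified peptide, and keep the flow-through from the second column. Repurifying the present clone will not change its specificity. Before repeating the comparison, she should show that the signal is abolished by phosphatase treatment and competed by the phosphorylated peptide only.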